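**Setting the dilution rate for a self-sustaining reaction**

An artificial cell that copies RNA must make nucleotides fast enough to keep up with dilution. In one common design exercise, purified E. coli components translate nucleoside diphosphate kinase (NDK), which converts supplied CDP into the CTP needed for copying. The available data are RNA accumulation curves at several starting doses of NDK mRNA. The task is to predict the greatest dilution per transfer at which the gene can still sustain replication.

Fitting these curves directly credits the gene with all CTP production. Yet each transfer into fresh mixture also replenishes any host NDK hidden in the reagents. Replication may therefore continue after the gene has stopped contributing, making the predicted limit too generous.

The decisive correction is to exclude trigger factor as well as purified NDK. Preparations of this chaperone can remain rich in NDK activity after stringent repurification, and it is not essential for protein synthesis. Essential components must be cleaned instead. Tagged proteins receive two sequential affinity purifications, with high salt and nonionic detergent as a starting wash. Ribosomes receive two washes in buffer with 0.33 M KCl and 1% Triton X-100, followed by exchange into low salt.

Since this practice has been examined in only one laboratory, assay the finished mixture against a blank and NDK standards, such as 1.6 and 16 nM, and establish that replication responds to the mRNA.

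Finally, collect new curves for the fit. Cleaning tends to reduce translation, so expression rates from the original mixture should not be carried into the prediction.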